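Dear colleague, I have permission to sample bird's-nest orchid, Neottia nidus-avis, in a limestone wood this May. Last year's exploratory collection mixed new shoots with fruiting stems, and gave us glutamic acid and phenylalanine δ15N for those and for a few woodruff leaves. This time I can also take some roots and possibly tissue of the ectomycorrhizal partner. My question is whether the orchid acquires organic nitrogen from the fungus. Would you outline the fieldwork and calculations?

Above all, evaluate glutamic acid (Glu) and phenylalanine (Phe) individually. Your orchid's Glu should lie near the fungus's already elevated value, but its Phe may be 10–20‰ above the fungal Phe. The usual Glu − Phe calculation would thus yield a trophic position around 1 or lower despite fungal feeding.

1. Mark replicate plots of about 2 × 2 m, each containing the orchid and several autotrophs. These local references are indispensable.

2. Collect young, fungus-free shoots at one stage, and standardise the reference leaves too. Set last year's mixture aside, because lignified stems can run a few per mil higher.

3. Obtain pure fungus if possible, or heavily colonised roots as a rough substitute. Failing both, estimate fungal Glu as autotroph Glu + 6.5‰ and fungal Phe as autotroph Phe − 0.7‰. Those estimates provide no independent evidence.

4. Compute ε = δ15N(orchid) − mean δ15N(autotrophs in that plot) for Glu, then for Phe.

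5. Compute orchid minus fungus for each as well.

6. Conclude that uptake is supported if both ε values are positive well beyond reference scatter and step 5 gives more for Phe than for Glu. With ectomycorrhizal partners, ε near 15‰ is a loose guide for both, never a cutoff, and εPhe needn't exceed εGlu. Values around zero offer no support, though inorganic uptake could be masking some transfer.

7. Confirm that measured fungi score roughly 2–3 using TP = (Glu − Phe + 8.4)/7.6 + 1. Then set your verdict beside bulk δ13C, δ15N and nitrogen concentration.

Write it up cautiously. The expected offsets come from very little material, which makes your own fungal samples valuable, and comparing stalks with leaves may introduce organ effects. Deamination during phenylpropanoid synthesis probably explains the heavy Phe, but that is untested. Your results won't establish carbon transfer or how dependent the orchid is, and demonstrating nitrogen transfer outright will require labelling.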